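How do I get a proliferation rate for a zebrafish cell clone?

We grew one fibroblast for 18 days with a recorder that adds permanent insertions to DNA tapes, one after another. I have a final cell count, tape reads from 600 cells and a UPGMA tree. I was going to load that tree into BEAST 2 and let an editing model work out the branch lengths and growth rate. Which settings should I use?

Best answer: Your topology comes from clustering, so it probably misplaces cells. Freezing it while an editing model re-dates the branches can more than double estimated growth, though evidence is limited. Let SciPhy infer topology and times together, with the origin at 18 days. If that is too slow, multiply every UPGMA branch by 18 divided by the root height, then fit a birth-death-sampling model with those times fixed. Estimate the sampling fraction, since fixing it can also bias growth. Finally, compare exp(18r), where r is net daily growth, with your count.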